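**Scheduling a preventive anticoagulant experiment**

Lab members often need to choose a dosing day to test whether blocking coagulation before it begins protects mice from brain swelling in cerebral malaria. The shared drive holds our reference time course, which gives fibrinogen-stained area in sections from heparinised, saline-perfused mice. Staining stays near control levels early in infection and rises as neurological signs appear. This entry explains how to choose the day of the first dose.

1. Establish onset without perfusion before scheduling anything. Early coagula are mobile and transient, and heparin and flushing probably remove them. Dosing just before the archived rise could mean starting days into clotting, so a failed treatment would say little about prevention.
2. Prepare infected and uninfected pilot mice without heparin. Give 100 µL of green fluorescent fibrinogen (1.5 mg/mL) intravenously 48 and 24 hours ahead to reveal aggregates. Use 2% Evans blue (4 mL/kg intraperitoneally) to show plasma.
3. On early days, image four to six sites by two-photon microscopy through thinned skull. Include 15–45-minute recordings, because snapshots miss passing events. Tally moving and fixed coagula separately for each animal.
4. Perfuse and stain the imaged brains. The evidence for washout is limited, and this checks whether our histology misses a stage.
5. Begin dosing before coagula first exceed control levels. If the first pilot day is positive, add earlier days, because onset has not been bracketed.
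6. Record that the date applies to superficial cortex, since deeper regions require sections.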